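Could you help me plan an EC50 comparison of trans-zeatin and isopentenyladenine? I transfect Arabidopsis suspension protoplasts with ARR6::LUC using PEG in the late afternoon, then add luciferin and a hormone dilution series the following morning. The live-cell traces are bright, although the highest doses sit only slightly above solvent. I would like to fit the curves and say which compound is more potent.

Repeat the series on the day of transfection before fitting anything. Luciferase made overnight without hormone probably buries most of your response, leaving both EC50 values poorly constrained. Baseline normalization cannot restore that range.

Finish transfecting in the morning. Six hours later, add 200 µM D-luciferin and record for an hour, then add your doses and solvent controls and keep reading. Fit the treated-minus-mock curve areas against dose. This timing rests on one suspension culture, so first check which of 4, 6, 8 hours or overnight best separates your top dose from solvent.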